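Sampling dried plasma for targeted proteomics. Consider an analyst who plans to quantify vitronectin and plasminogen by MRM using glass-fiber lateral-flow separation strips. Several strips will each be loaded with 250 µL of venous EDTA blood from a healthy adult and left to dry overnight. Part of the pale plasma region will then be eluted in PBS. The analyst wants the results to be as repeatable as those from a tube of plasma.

Cut a single 1.5 × 1.7 cm piece from about 5 to 20 mm beyond the red cells, and normalize to total protein. The pale region only appears uniform: its first 5 mm yields nearly twice as much protein per unit area as the next 15 mm. Identically cut strips still differ in overall yield, so multiply each response by the mean total protein of all strips and divide by that of its own strip. For proteins that assay well in liquid, this more than halves the variation, approximately matching liquid plasma. Report these corrected values and retain the originals.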